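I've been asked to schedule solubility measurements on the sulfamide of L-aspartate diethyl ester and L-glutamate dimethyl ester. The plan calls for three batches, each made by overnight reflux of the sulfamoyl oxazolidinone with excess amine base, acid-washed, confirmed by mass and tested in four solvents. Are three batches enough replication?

All three would share one energetic step that I'm assuming changes nothing else. Such steps can generate extra species, and repetition just generates them again. In electrospray, one-sugar rhamnolipids can appear as two-sugar versions, probably by picking up loose sugar in the source.

My equivalent is hot base, probably inverting α-carbons. The products would weigh the same, so I could report a beautifully reproducible solubility for a mixture.

The evidence is slight, but the published route can give diastereomers, and I should budget for fully doubled NMR signals. I'll schedule a pilot by another route: 24 hours' heating with 3.3 equivalents of sulfuryl chloride and no base, then coupling with triethylamine added on ice and 30 minutes at room temperature. Once its crude spectrum shows one diastereomer, I'll book the three batches, checking each.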